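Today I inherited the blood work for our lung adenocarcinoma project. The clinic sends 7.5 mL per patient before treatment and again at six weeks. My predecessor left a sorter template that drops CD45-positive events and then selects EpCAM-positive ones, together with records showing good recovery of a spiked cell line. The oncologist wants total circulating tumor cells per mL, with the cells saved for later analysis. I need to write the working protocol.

The first gate has to change. Some tumor cells carry CD45, possibly from leukocyte vesicles. I might be losing around a third, though estimates vary enormously, so I must measure it here. The spiked line started without CD45 and could not reveal this.

1. I will stain fresh blood with pooled CD3, CD14, CD16, CD19, CD20 and CD56, omitting CD56 if a tumor expresses it. CD45, EpCAM, viability and nuclear stains each get their own channel.

2. I will gate singlets and scatter generously, since these cells can be as small as leukocytes, and keep live, nucleated events.

3. I will split by lineage and retain both sides, selecting EpCAM-positive cells in each. Fully stained healthy blood and fluorescence-minus-one controls will set the threshold.

4. I will divide lineage-negative cells by CD45 and collect both subsets.

5. I will collect lineage-positive candidates separately, because tumor cells can also carry CD3, CD14 or CD16. None gets counted or discarded unexamined.

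6. I will image these and the CD45-positive subset to exclude doublets. Where possible, I will compare each subset's copy-number profiles with the patient's leukocytes, which should be flat. Evidence on purity is thin, and most cells may fail sequencing, so I need extras.

7. I will run 7.5 mL of healthy blood for each subset's background. I will also spike tumor cells cultured for about 16 hours across a permeable insert from leukocytes, confirming that they gain CD45 and stay lineage-negative.

8. I will calculate the total as (both lineage-negative subsets + verified lineage-positive tumor cells) / 7.5 mL, and list each subset too.

My report must say that EpCAM-negative cells and clusters are still missed, and that prognostic cutoffs based on CD45-negative counts do not apply to this total. I will not scale up old results with a fixed factor, since patients differ.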